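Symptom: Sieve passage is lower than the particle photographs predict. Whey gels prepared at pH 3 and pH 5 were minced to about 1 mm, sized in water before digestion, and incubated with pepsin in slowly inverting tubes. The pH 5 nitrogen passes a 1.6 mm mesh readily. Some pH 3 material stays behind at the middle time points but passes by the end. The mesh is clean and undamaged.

Likely cause: Fragments of the pH 3 gel adhere to each other, and slow inversion is too mild to part them. The mesh stops these clusters while letting the loose pH 5 pieces through. Sizing undigested mince in water misses them entirely.

Check: Sacrifice an extra tube at an affected time. Decant it carefully into a shallow dish and photograph it straight away, adding nothing. Rock the dish slightly to identify attached pieces. Switch watershed splitting off, convert each cluster's area to a diameter using 2√(area/π), and total the area share above 1.6 mm. Then disperse the sample and repeat the photograph. Treat the pH 5 gel identically to gauge accidental overlap.

Interpretation: Suspect clustering if the area-weighted median diameter drops on dispersal by more than replicate scatter, and if the sieve residue separates into passable pieces. Late passage may simply mark clusters coming apart, so measure free amino groups before crediting proteolysis.

Prevention: Always image before diluting, and keep sieve rinses brief and uniform. This check has not been formally tested, so confirm that it repeats with your gels.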